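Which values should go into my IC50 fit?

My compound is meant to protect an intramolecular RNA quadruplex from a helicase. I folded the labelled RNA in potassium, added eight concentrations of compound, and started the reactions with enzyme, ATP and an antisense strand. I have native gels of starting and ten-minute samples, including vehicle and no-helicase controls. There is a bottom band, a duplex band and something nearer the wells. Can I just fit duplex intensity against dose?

That could give you an IC50 for the wrong structure. Your upper band may be intermolecular quadruplex, which can generate the entire duplex signal while your intended target remains folded. Check whether annealing in lithium reduces it.

Quantify every band as a fraction of all RNA in its lane. At each dose, use the intramolecular fraction m to calculate 1 − m(10)/m(0), and fit the loss beyond the matching no-helicase control. Look at vehicle first. If helicase causes no reproducible extra loss there, you have no detectable target unfolding to inhibit.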